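The cattle bacterium Mycoplasma bovirhinis often carries a second, divergent version of the gene parC. Primers based on the reference strain miss it, along with any mutations it holds, so clean sequencing reads can overstate antibiotic susceptibility.

Similarly, an antibody listed against a shared domain of the fly protein Mmp1 misses one splice form, probably because it binds a neighboring stretch that this form lacks. Both tools give convincing results while skipping a variant.

**Exercise.**

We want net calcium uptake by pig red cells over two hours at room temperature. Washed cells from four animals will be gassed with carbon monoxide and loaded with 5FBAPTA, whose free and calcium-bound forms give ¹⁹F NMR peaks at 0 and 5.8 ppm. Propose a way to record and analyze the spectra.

**Solution.** Summing only the expected signals loses any variant that fails to give them. An integration window is as selective as a primer or antibody, and human red cells contain a variant outside it: apparently the calcium complex bound to protein. Invisible at 20 °C, it holds perhaps a third of the chelated calcium. Pig cells are also rich in hemoglobin, the likely partner, so suspect that two peaks would understate uptake.

Wash the cells in calcium-free saline, freeze and thaw them, and record one lysate at both 20 and 37 °C. Look for a broad peak near 7.3 ppm in the warm spectrum, and test whether admitting calcium to cells with an ionophore enlarges it. If so, record all lysates at 37 °C and add its area to both the bound and the total chelator.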